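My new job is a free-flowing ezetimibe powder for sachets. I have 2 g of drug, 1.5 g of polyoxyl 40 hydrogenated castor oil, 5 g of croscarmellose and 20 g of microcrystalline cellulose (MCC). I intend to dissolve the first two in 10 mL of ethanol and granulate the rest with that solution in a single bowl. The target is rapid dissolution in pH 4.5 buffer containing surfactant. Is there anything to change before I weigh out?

I need to keep the MCC out of that bowl. Drying it with everything else halves ezetimibe's early release compared with adding it afterwards, leaving a powder slower than a simple dry blend. Raising the surfactant will not recover the loss, and a good solubility figure would give me no warning.

So the solution goes onto the 5 g of croscarmellose alone. I will dry that for 24 hours at 40 °C, collect the 0.297–0.850 mm fraction and blend in the 20 g of MCC, adjusted for sieving losses. Half as much MCC would leave the flow poor. I can expect roughly 1.6 times a dry blend's early release.

Other labs get other rankings with other drugs, so I will confirm mine. Alongside the main batch I will test a dry blend and a small portion dried all together, matched for composition and sieve cut, using three vessels each and sampling at 10 and 45 minutes. Unless one of those keeps pace, the sachets get their MCC last.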